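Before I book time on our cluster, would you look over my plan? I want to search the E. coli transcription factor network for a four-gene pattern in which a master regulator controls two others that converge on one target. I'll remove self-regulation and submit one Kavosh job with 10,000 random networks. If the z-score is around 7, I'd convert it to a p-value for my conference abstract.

Book four jobs. In this network, under the switching schedule Kavosh shares with NetMODE, identical input can give a subgraph z-score p-values many orders of magnitude apart. Whether your pattern behaves that way is unsettled, so assume neither outcome.

Give each job its own seed and 10,000 networks, with all nodes keeping their incoming, outgoing and bidirectional degrees. Check which statistic your build scores, and have it write out each network's counts. Test both the raw count and its concentration among all connected four-gene subgraphs, since they can point in opposite directions.

Compare the jobs' histograms, means, standard deviations and verdicts. Should they diverge, more switching between samples is the first thing to try. If another comparison still shows divergence, describe significance as unresolved.

Skip converting that z-score, because even a bell-shaped histogram does not guarantee normal tails. Use the proportion of random networks matching or exceeding your value, writing "below about 0.0001" when none does. In the abstract, quote the lowest and highest p-values across jobs, separately for count and concentration.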